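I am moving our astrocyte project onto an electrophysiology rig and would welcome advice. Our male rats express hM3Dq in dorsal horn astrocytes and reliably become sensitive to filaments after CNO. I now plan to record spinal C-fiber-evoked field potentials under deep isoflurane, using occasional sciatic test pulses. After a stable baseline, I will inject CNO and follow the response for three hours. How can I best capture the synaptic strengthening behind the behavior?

Pair the CNO with stimulation of touch fibers, or you will probably record a lasting depression. Your behaving rats supply their own Aβ input as they move, and that input during early activation appears to turn the astrocytes' effect toward potentiation. A motionless rat on the rig lacks it, and occasional test pulses are unlikely to substitute.

1. Find a sciatic stimulus intensity that recruits only Aβ fibers in your preparation.
2. Record your baseline, then give CNO together with five minutes of stimulation at 50 Hz, using 0.1 ms pulses.
3. In separate rats, give CNO alone, stimulation alone, or the pairing with a control vector. Keep anesthesia constant and avoid handling the paws.
4. Express responses as a percentage of each rat's baseline and compare groups over the three hours.

Expect potentiation with pairing and depression with CNO alone. The evidence is limited, so confirm both directions yourself, and verify that stimulation alone does nothing.

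Keep dosing your behavioral animals awake, too. Anesthesia during those first minutes can abolish their hypersensitivity even after full recovery.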